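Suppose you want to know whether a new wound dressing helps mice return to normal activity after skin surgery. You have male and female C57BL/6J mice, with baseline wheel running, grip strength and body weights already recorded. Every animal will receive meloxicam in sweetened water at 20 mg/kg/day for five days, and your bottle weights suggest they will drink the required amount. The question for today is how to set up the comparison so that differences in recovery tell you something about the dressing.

Replace that meloxicam regimen, with your veterinarian, before you operate. Your recovery measures depend on the mice being comfortable and otherwise healthy, and it threatens both conditions.

First, set the drug's half-life against the hours when mice drink little. Bottle weights give a daily total, most of which goes down in darkness. Once intake stops, the fraction remaining is 0.5^(hours ÷ half-life). At 2.3 hours for meloxicam, you have 16% after six hours and 3% after twelve. Expect a high morning level, followed by a fall below the estimated therapeutic range of 390–911 ng/mL. Sweetener, fresh bottles and an early start cannot close that gap.

Could you give more? No, because five days at this dose can already inflame the stomach and intestine. Females especially may lose substantial weight or develop peritonitis, and you might record that illness as poor recovery.

Second, choose a drug with evidence of steady levels in water. Carprofen is a better candidate, provided you confirm that it works for your procedure.

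Third, cover surgery and early recovery separately. One subcutaneous meloxicam injection at 5 mg/kg is reasonably tolerated, but gives only about six hours. Repeating it every 12–24 hours leaves gaps, and frequent dosing risks toxicity.

Fourth, validate any untested regimen in both sexes. Sample plasma at the ends of the dark and light phases, early and late in treatment. Examine stomach and small-intestine sections, since patchy lesions occur even in mice that look well.

Finally, run your outcome measures in treated, unoperated mice. Meloxicam may weaken grip, briefly cut running almost in half and raise temperature by about a degree, while grimace scores and nesting stay normal.

Remember that the evidence is narrow and the therapeutic range comes from dogs and cats. Tissue effects may linger, so daytime pain is plausible but unproven. Assess your operated animals late in the day.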